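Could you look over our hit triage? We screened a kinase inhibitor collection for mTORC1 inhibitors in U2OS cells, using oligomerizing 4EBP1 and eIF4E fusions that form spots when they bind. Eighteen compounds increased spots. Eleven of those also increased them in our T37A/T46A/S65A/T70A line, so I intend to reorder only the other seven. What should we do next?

Keep all eighteen. That mutant can still gain spots under mTORC1 inhibition, probably through other phosphorylation sites, so your filter may discard real inhibitors. Rebuild the control with all of 4EBP1's serines and threonines converted to alanine. Experience varies among labs, so expose old and new lines to vehicle or 50 nM Torin1 for about 12 hours, comparing equally bright cells. Accept a control only if it is equally high either way. Decide which compounds inhibit mTORC1 by blotting endogenous phospho-S6K and phospho-4EBP1.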